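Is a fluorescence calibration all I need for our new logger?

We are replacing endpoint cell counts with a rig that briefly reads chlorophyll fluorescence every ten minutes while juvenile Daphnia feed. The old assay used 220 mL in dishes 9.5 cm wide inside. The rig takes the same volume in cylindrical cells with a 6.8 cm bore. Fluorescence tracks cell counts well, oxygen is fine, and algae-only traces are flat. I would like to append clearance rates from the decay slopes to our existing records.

Best answer: Each decay curve is produced by animals swimming and feeding inside the cell, so its slope depends on how they behave there. Your dishes gave a water depth of 3.1 cm and a depth-to-diameter ratio of 0.33. The cells give 6.1 cm and 0.89. Expect more resting, slower swimming and lower clearance in that taller column. A perfectly calibrated sensor will faithfully record the reduced grazing, with normal oxygen and flat blanks.

If the rig can accept a 9.5 cm vessel, use one. Otherwise, measure the difference before merging records. Run both shapes together, with about six grazed vessels and six blanks each, matching animal size, animals per litre, starting food, mixing and lighting. Count cells in both so that the readout is shared. Calculate clearance as V × ln(Cc/Cg)/(Nt), using volume V, final blank and grazed densities Cc and Cg, animal number N and duration t.

Keep the rig's lamp on its usual schedule, since directional light may override the pattern. Do not rescale clearance by swimming speed, because their link is only correlational.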